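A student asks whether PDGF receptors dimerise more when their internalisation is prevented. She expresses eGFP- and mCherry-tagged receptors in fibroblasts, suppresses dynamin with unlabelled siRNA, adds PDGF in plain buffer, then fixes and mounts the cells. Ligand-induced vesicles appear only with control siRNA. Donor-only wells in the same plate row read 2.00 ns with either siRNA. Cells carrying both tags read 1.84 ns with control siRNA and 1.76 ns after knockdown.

**1. When can blocking endocytosis shorten the apparent lifetime without any energy transfer, and does that apply here?**

It can happen when the blocking agent is fluorescent. Dynasore, for example, can remain in mounted samples and mix its fast decay with that of eGFP. This student used unlabelled siRNA, which introduces no fluorescent compound, and her matching donor-only lifetimes agree with that. The ordinary calculation applies.

**2. What are the FRET efficiencies?**

Use E = 1 − τDA/τD, where τDA is the lifetime with acceptor and τD is the same row's donor-only lifetime. Control cells give 1 − 1.84/2.00 = 8%. Knockdown cells give 1 − 1.76/2.00 = 12%. Neither value needs a drug correction or an extra decay component.

**3. What should she conclude?**

FRET is four percentage points higher after knockdown, and the missing vesicles indicate that internalisation was blocked. This supports greater receptor association when uptake is prevented. She should compare cells with similar acceptor expression and report the difference with its uncertainty across independent transfections.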